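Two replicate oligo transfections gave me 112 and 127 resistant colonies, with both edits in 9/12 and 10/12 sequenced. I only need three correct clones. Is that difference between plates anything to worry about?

No, that's good agreement. Counting noise alone is about 11 colonies either way on a count of 120, so a gap of 15 is well within chance. The 9/12 and 10/12 results differ by just one clone.

You already have 19 clones with both edits, so there's no need to repeat or screen more. To finish:

1. Choose three with clean traces, plus a couple of spares. Take them from both transfections, since colonies from one plate can be siblings.
2. Check the whole oligo-covered region and its flanks for stray changes, and confirm the zygosity you need. Subclone only if a trace suggests a mixed colony.
3. Freeze early vials of each, and confirm the genotype once after expansion.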